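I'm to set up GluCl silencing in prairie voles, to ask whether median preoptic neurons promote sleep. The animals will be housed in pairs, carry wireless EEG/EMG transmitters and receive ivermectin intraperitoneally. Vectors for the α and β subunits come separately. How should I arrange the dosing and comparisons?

My switch is a circulating drug, and any other influence it has on the readout will masquerade as the switch's work. I remember that capsaicin, used to shut down sensory nerves, also depresses nitric oxide production in vessels, inflating the nerves' apparent role in dilation.

Here the inflated role would be sleep promotion. In mice, 10 mg/kg ivermectin itself adds waking and cuts NREM and REM. Only a narrow range seems usable, with 5 mg/kg working without evident disturbance of controls and 2.5 not changing sleep at all. For voles, that is only grounds for suspicion.

I'll therefore prepare β-only voles, which lack functional channels, and record 24 hours before and at least 48 after each dose, starting at 5 mg/kg. Once a dose spares their sleep and demonstrably silences two-subunit cells, I'll give both groups vehicle, then ivermectin, and test the group × treatment interaction.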